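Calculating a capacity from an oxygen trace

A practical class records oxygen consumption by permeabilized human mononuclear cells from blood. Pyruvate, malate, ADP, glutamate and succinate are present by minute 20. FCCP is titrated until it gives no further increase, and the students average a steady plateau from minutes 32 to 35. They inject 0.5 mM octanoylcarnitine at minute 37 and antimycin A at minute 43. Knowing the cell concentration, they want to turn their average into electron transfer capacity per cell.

Simply dividing the average by cell concentration would overstate capacity, because some oxygen consumption occurs outside the respiratory chain. The usual subtraction follows from how the signal is built.

Let J be the optimally uncoupled flux per volume, n the cell concentration, E the capacity per cell, and R the residual flux after antimycin A. If an addition inhibits a fraction f of respiratory chain activity, then

J = nE(1 − f) + R.

The fraction f matters when 0.5 mM octanoylcarnitine is added before the reading to uncoupled, permeabilized mononuclear cells or platelets using NADH-linked substrates. Flux can then fall, by an amount that is not well established, which is why capacity is read without it.

Here the averaging ended at minute 35, and octanoylcarnitine arrived at minute 37. It cannot have affected an earlier reading, so f = 0 and

E = (J − R)/n.

The students should keep their average, subtract the steady antimycin rate and divide by cell concentration. This gives capacity on NADH-linked substrates plus succinate, with no further adjustment.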